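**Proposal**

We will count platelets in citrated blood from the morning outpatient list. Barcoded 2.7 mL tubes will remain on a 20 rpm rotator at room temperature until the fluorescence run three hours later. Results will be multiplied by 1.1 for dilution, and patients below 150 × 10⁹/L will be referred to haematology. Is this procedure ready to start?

**Review**

The procedure stores a responsive material for hours and then treats it as fresh. Unless something arrests it, such material keeps converting, and a test for its initial state reads progressively lower. Virologists meet this with respiratory syncytial virus, whose surface protein refolds by itself in the refrigerator. The protein is still there days later, but little of it has the shape they meant to study.

In your tubes, the initial state is the free platelet and the later one is the clump. Your factor of 1.1 corrects only for added liquid, so counts will run low and patients will be referred needlessly.

Please revise before starting. Citrate loses about 16% in three hours standing still, and even gentle rotation roughly doubles that to 30%. A patient with a fresh count of 190 would read near 133, so a mildly low result would probably reflect a normal count.

Collect into EDTA, where rotation makes almost no difference. For anyone who clumps in EDTA, count citrate immediately, or use magnesium sulfate kept upright and still, validating the delay for those patients. Don't simply put magnesium sulfate tubes on your rotator, where they too lose about a third.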